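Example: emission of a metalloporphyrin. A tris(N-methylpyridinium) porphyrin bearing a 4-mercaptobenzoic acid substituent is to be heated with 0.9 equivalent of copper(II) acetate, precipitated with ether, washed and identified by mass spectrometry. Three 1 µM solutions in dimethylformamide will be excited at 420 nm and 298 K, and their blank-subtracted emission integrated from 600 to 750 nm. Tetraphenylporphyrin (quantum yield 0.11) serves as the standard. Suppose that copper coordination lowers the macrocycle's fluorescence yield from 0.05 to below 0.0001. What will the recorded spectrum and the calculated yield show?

I start with the stoichiometry. Copper inserts one-to-one, so 0.9 equivalent leaves at least 10% of the porphyrin as free base, even if the reaction is perfect. Both forms are tricationic salts that ether will precipitate, and washing is unlikely to separate them. Mass spectrometry will show the expected copper complex, but that establishes its presence without establishing purity.

How much fluorescent impurity would matter? The free base is at least 500 times brighter per absorbed photon, so just 0.2% would match the most that the complex could emit. I expect fifty times that amount or more. Unrelated fluorescent residues from the synthesis worry me much less, since they would have to survive washing, absorb at 420 nm and compete with this strong red emission. A solvent blank removes neither kind.

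Both porphyrins have Soret bands near 420 nm, so I will assume roughly similar absorption there. The free base then takes about a tenth of the absorbed light, giving an apparent yield of 0.10 × 0.05, or 0.005. The copper complex adds less than 0.00009, under 2% of the signal. Differences in absorption could shift my estimate by perhaps twofold, and incomplete insertion would raise it. All three solutions would agree because they come from the same solid.

I therefore expect a weak but clear free-base spectrum, with bands near 650 and 715 nm at about a tenth of the original intensity. The calculated yield will be roughly 0.005, at least fifty times the complex's true value, and could be misread as 90% quenching by copper. An excitation scan should reveal the free base's four Q bands. To measure the complex, I would remetallate with excess copper acetate, remove the excess and repeat until that emission stops falling, then report the yield as an upper limit.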